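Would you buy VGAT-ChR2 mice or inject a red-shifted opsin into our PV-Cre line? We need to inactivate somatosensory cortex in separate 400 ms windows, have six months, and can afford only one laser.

I'd buy the VGAT-ChR2 mice and a 473 nm laser of 50 to 100 mW with analog modulation. Expression is consistent between animals, you can stimulate through a clear skull cap, and you avoid spending your six months optimizing injections. Check availability and quarantine times first, and order experimental-age hemizygotes plus a couple of wild-type controls, since breeding would cost about three months.

Start with a 40 Hz sinusoid at 1.5 to 5 mW average power at the skull, in a spot about 0.5 mm wide. Silencing begins within roughly 20 ms. Ramp down over the last 100 ms to limit rebound, keeping the ramp inside the 400 ms so it doesn't spill into the next window. Stimulate on about a quarter of trials, with one randomly chosen window per trial. Expect suppression to extend a millimeter or so from the center, so this won't isolate a single barrel.

Use a blue masking flash on every trial, and include a control site away from somatosensory cortex. Before collecting behavior, record from one or two mice to find the lowest power that silences deep layers and to measure recovery, since rebound after an early window can masquerade as an effect in the next.

The PV-Cre route is better if the mice can't arrive within about six weeks, or if you need to confine the opsin to one area or reach deeper tissue. In that case, inject Cre-dependent ChrimsonR AAV at two to four sites, about 100 to 200 nl each, and wait three to four weeks. Use a 635 nm diode laser and check expression in every brain. With ChrimsonR, 40 Hz can leave inhibition lingering into the next window, so start with 2 ms pulses at 10 Hz and 2 mW from a fiber. Weaker expression or light through the skull may need more, so record to find the lowest rate and power that silence fully with prompt recovery. Mice can see that light too, so keep the mask and match its color.

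If a neighboring lab has Ai32 mice, crossing them to your PV-Cre line gives you a good backup that uses the same blue laser.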